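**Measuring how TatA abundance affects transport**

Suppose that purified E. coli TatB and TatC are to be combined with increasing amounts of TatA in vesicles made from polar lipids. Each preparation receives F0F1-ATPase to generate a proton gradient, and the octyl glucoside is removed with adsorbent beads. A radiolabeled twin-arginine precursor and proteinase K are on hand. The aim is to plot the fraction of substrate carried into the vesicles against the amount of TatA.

Add the glycolipid MPIase to every preparation before comparing them. It appears to gather precursors at the membrane, and without it the Tat proteins, phospholipids and ATPase transport essentially nothing. Extra TatA will not compensate.

Prepare donor liposomes containing MPIase purified from E. coli and dioleoylglycerol, each at about 25% relative to phospholipid. Blend one part with four parts proteoliposomes, measured as phospholipid, for a final 5% of each. Fuse them by three cycles of freezing, thawing and sonication, followed by extrusion through 0.4 µm pores. The dioleoylglycerol helps maintain the proton motive force but cannot stand in for MPIase.

After the ATP-driven reaction and digestion, express protected substrate as a fraction of input, adjusted for loading. Include uncleaved precursor, because these vesicles have been given no leader peptidase. Expect low activity and only a slight benefit from more TatA.

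The requirement rests on one laboratory's work, and the best dose is unknown. Verify it with donors containing only dioleoylglycerol and phospholipid, and check that a protonophore or a twin-lysine signal abolishes protection.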